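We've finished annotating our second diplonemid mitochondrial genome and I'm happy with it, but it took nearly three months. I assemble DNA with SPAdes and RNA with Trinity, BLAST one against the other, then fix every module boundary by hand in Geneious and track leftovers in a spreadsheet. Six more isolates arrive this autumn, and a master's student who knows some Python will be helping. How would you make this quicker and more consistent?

I would have the student turn your boundary decisions into a small Snakemake pipeline, keeping Geneious for reviewing exceptions. Allow about a month, and require it to reproduce your two finished genomes before it touches new isolates.

Keep SPAdes and Trinity. Find transcripts using profile HMMs built from your own and published diplonemid proteins (genetic code 4), with nucleotide searches for the rRNAs. Independently, identify each isolate's constant regions and use them to extract cassettes. BLAST transcripts against these with word size 7 and low-complexity masking off, then script the best tiling of each transcript, allowing overlapping and nested modules within cassettes.

Dense editing at module ends can stop BLAST early and mimic a missing mini-module. At each gap, first extend both neighbours into their genomic flanks, allowing genomic A opposite cDNA G and C opposite T, and enlarge the module if the fit is convincing. Retry remaining gaps against all contigs and raw DNA reads with A/G and C/T collapsed. Have the script label each discrepancy as probable U-appendage, clustered substitution editing or unassigned sequence, and count the RNA reads supporting each junction. Where a base could belong to either neighbour, always assign it upstream and record the ambiguity, which removes much of the inconsistency.

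Output GFF3 plus a list of unresolved junctions and unassigned cassettes to replace the spreadsheet. Keep manual corrections in a separate, version-controlled file so that reruns preserve them.

Start with the isolate closest to your finished ones and update the profiles as you go. If repeats prevent cassette recovery, add long reads, avoiding size selection that would discard the small circles.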